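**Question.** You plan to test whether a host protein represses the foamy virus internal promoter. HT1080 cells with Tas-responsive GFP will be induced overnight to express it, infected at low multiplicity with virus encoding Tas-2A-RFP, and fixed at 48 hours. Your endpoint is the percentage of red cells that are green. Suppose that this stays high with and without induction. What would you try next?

**Model answer.** A cell enters this calculation only after completing the step under test. When visibility has a prerequisite, cases that fail it vanish, and repetition cannot recover them. Thus one tracing reporter misses tagged mitral neurons in mouse after mouse, possibly through silencing, while a different reporter reveals them.

Here both colours require Tas. A fully repressed genome leaves numerator and denominator together, so an effective repressor could be dismissed.

I would first examine the red titer, which is where inhibition appears with a linked marker. I would then repeat with RSV-driven RFP, which also marks silent or defective genomes. Only about 10% of those red cells turn green even without inhibition, and a repressor should lower that share further.

After piloting the red fraction, f, and share, p, I would collect 400/(f × p) cells per condition. At 1% red, that is 400,000 for a 10% share and four million for a 1% share, with titer and share reported for each.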